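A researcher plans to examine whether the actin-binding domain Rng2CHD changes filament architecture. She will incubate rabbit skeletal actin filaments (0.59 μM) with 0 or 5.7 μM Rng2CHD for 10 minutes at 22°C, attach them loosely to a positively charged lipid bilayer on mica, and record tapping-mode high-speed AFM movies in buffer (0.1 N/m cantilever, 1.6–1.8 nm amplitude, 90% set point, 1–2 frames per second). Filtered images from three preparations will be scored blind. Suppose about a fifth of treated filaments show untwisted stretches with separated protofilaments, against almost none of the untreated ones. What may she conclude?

It helps to follow the filaments from tube to score. In solution, 0.59 μM actin is only a few times the usual critical concentration, so some will be monomeric, and fragments or bundles may be lost from the scorable population during attachment. The bilayer may also capture decorated and bare filaments differently. That could shift the percentage, but selection alone would require treated samples to enrich enormously a form almost never found in controls.

Once attached, the filaments meet the charged surface and the tip, either of which could pull strands apart. However, loose attachment and a small amplitude at 90% set point are gentle conditions, with average forces of roughly tens of piconewtons or less, and untreated filaments survive the same handling. Rng2CHD could weaken contacts that scanning then opens, but that would still be an effect on the filament. Her movies can show whether openings are present in the first frame or accumulate with scanning.

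Finally, height becomes a filtered image. Bound protein could obscure crossovers, and a double tip could duplicate a strand. Neither readily explains one helical filament splitting locally into two thinner strands that rejoin, especially across three preparations, and this can be confirmed in the raw frames.

She may conclude that 5.7 μM Rng2CHD alters actin filament architecture, promoting local untwisting and protofilament separation under these conditions. The one fifth describes the filaments imaged and need not be the fraction in solution. Whether this happens at lower occupancy or in cells remains a separate question.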